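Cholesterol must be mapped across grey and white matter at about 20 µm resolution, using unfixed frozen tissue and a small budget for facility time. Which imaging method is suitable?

I'd use silver-assisted laser desorption imaging on a MALDI instrument. It works on unfixed sections, reaches 20 µm on a suitable instrument and detects cholesterol well in both grey and white matter.

Thaw-mount 10 to 12 µm sections on ITO slides, dry them for about 30 minutes and sputter on roughly 20 nm of silver. Acquire in positive mode, looking for the silver adduct pair at m/z 493.26 and 495.26. At 20 µm there are 2,500 pixels per square millimetre, so half a coronal mouse section takes roughly one to two hours at 10 to 20 pixels per second. Test a small strip crossing both tissue types before paying for a full run.

If a qualitative map is enough and sections can be fixed after cutting, filipin is much cheaper. Use about 50 µg/mL and a UV fluorescence microscope, and image promptly because it bleaches. It shows only unesterified cholesterol.

ToF-SIMS with bismuth clusters or C60 is better for finer detail, but cholesterol migration in vacuum and matrix effects can exaggerate white matter contrast. If you use SIMS at 20 µm, ask for water clusters, since Ar/CO2 clusters, and C60 on some setups, can leave grey matter nearly blank. MALDI-2 is a good choice if you also want phospholipids, whereas ordinary MALDI ionises cholesterol poorly.

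For concentrations, calibrate with a deuterated cholesterol standard or check dissected regions by GC-MS.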